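Two T cell cultures that reach half their maximal response at the same peptide dose might seem equally sensitive. Yet one may contain a minority responding to far smaller doses, which scarcely shifts the midpoint. A value fitted to a mixture can miss a distinct component.

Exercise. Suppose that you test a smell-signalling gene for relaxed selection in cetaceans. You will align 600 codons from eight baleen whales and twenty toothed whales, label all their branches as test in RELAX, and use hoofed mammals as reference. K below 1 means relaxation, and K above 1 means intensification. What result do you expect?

Solution. The design gives two ancient lineages one parameter, so whichever influences the fit more can obscure the other. K corresponds to the titration midpoint, and the whale groups to the cell populations. Aquatic life suggests relaxation, but if only one group is relaxed, K will understate its change. Whether that applies to this gene needs checking.

A clade-wide K can even be significantly above 1 while one subclade is significantly relaxed. Before claiming intensification or ruling out relaxation, run baleen and toothed whales separately, including internal branches. Designate the same hoofed mammals as reference and leave the other whale group unlabelled. Adjust for multiple testing and compare estimates. Matching directions support the cetacean summary, whereas opposite directions require a conclusion for each group.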